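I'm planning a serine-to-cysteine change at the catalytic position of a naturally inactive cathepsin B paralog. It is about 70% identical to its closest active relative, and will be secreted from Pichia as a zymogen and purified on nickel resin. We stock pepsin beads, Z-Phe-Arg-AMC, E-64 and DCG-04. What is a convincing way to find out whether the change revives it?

At 70% identity, you are fixing one difference among many, so be careful of tests that need your protein to resemble its relatives in other respects. Whenever detection depends on an additional behavior, unusual positives get counted as negatives. People measuring Newcastle disease vaccine vectors meet this when they score infection by damage to cultured cells: some cells show so little that infected wells are passed over.

For you, cutting substrate is the infection, and responding to an inhibitor or probe is the outward symptom. Insist on the symptom and you might throw away a successful mutant.

A revived paralog can resist even 100 µM E-64 in part, give no DCG-04 band, and quickly chew itself up. That rests on one protein, with the resistance unexplained, so yours may differ.

Purify the unmutated parent in exactly the same way. Run a room-temperature pepsin time course at pH 4, allowing for a peak within five minutes. Stop each sample with 10 µM pepstatin A, spin, and read straight away, using about 70 nM enzyme, 25 µM substrate and 2 mM DTT, initially near pH 6. Look for reproducible rates that climb with processing and concentration while parent and pepsin-only wells stay flat. If a gel shows that the parent was processed and survived, call that rescue, and report E-64 sensitivity separately.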